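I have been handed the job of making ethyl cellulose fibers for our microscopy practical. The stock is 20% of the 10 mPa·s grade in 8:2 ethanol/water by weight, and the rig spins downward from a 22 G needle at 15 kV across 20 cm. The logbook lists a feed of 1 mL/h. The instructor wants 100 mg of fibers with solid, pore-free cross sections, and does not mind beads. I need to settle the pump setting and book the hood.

The usual choice is about 1 mL/h, and its flaw is that it can understate this solution's output about a hundredfold. Slow feeding lets the tip dry, and spinning gets worse near 10 mL/h, so people stop there. Yet at 100–150 mL/h the cone can retract into the needle and deliver a steady jet of bead-free, more uniform microfibers. Stopping early would matter if I needed porous material in bulk.

My request, though, is for solid cross sections. Pores already appear at 20–60 mL/h, and the fastest fibers are porous too, so there is no useful fast window for me to miss. I will stay at 1 mL/h.

At roughly 0.2 g/h, 100 mg should take half an hour of spinning. I will book two hours to cover setup and clogs, ground the collector, and switch off and discharge the supply before clearing the tip. After vacuum-drying and weighing the mat, I will cut a piece frozen in liquid nitrogen and confirm by electron microscopy that the interiors are solid.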